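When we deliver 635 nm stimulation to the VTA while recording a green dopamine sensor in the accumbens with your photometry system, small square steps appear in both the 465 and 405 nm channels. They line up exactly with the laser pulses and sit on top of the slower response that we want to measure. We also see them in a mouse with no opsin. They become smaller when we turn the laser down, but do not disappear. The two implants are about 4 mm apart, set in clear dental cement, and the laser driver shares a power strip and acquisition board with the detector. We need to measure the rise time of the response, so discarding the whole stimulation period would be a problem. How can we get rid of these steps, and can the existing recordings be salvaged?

The likeliest cause is red light leaking through the detector filters, followed by electrical crosstalk. To distinguish them, pulse the laser at the usual power with its output blocked before the animal. Optical steps will vanish, while electrical ones will persist.

1. If optical, add a filter before the detector that passes green and blocks 635 nm at OD 6 or better. Cover the sleeves and paint the cement black too, although only filtering stops light arriving through the brain.

2. If electrical, power the driver separately, optically isolate its trigger, and move any laser monitor signal off the analog inputs.

3. If steps remain, use lock-in demodulation with carriers away from the pulse harmonics, or sample between pulses.

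The recordings are probably salvageable unless the detector saturated. Average the pulse-aligned artifact from the no-opsin mouse, scale it to the pulse edges in each recording, and subtract it from each channel separately, before smoothing or 405 nm correction. That correction alone is unreliable because the artifact scales differently from motion.

Alternatively, mask each pulse plus its settling time and fit the rise to the remaining samples. At 20 Hz, this can leave a clean measurement every 50 ms. Check that the corrected control is flat and that both methods give similar rise times.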